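Can something plentiful be invisible? The dye thioflavin T normally glows on binding amyloid fibrils. Yet when amyloid-beta aggregates alongside a polymer called a non-ionic amphipol, fibrils can abound while the dye barely brightens, possibly because polymer covers its binding grooves.

Trypanosomes, parasites with a dense protein coat, pose a similar puzzle. Fix them warm with formaldehyde, and antibodies can miss proteins beneath the coat while staining the coat itself well. The fixative probably welds it into a barrier. Both methods count only what a probe can reach.

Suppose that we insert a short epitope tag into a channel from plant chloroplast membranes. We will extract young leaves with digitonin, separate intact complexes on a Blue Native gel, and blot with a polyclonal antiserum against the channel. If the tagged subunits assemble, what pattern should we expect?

Here too, seeing depends on binding, so covered sites would read as missing material. Neighbouring subunits could obstruct the antiserum as the coat seems to, or the insertion could spoil its favourite sites. You might get the full-size band, or only a smaller one that falsely suggests failed assembly.

For chloroplasts this is a suspicion. With tagged bacterial porins, however, even a polyclonal can miss the complete complex while clearly showing a smaller species, and an anti-tag antibody can fail too. Probe duplicate blots of one extract with both, beside untagged wild type. A specific full-size band on either means that some complex forms. Before declaring a defect, test channel function independently, by electrical recording and a transport assay.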